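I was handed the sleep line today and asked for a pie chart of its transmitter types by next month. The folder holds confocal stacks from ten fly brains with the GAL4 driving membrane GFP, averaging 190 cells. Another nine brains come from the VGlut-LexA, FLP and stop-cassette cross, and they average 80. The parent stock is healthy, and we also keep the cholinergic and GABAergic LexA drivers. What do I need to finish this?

I need to score transmitters in the parent genotype itself. That means GABA staining, plus in situ hybridisation for VGlut and ChAT, whose antibodies show cell bodies poorly. Each slice will be double-positive cells over all GFP-positive cells, calculated per brain.

I cannot just draw 80/190 and call the other 110 non-glutamatergic. The flip-out flies have a different genotype and reporter, so many of their 80 cells might lie outside my 190. Consistent counts would not reveal that.

Since we will want the intersections for sleep experiments, I will also count all three beside the parent under matched conditions. If their sum exceeds it beyond counting error, I have overlap, outside cells or both, and staining each for GABA will help separate those explanations. Even a perfect sum could hide extra cells balanced by missed ones. I will compare positions, projections and brightness too, and include flies without FLP.

Until then, I will show separate counts with genotype, spread and sample size, and the pie chart will wait.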